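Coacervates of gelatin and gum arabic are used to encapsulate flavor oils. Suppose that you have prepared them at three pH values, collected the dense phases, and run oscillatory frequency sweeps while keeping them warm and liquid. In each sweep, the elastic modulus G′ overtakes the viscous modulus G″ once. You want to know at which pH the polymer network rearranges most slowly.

A coacervate often relaxes in two ways, attributed to fast changes in chain shape and slower rearrangement of the network. Once the fast mode's viscosity exceeds roughly a quarter of the slow mode's, the inverse crossing frequency lies nearer the fast time. It can then understate the network time severalfold to over tenfold and put your preparations in the wrong order.

Instead, fit both curves together to two Maxwell components:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Express ω in rad/s, and share the nonnegative viscosities η₀ and η₁ and times τ₀ < τ₁ between the curves. Minimize logarithmic residuals from several starting guesses. Keep a simpler model if the residuals and an information criterion support it.

Confirm that 1/τ₁ falls inside the sweep and that η₀ + η₁ matches G″/ω at low frequency. Then order the pH values by the slower time, τ₁, reporting τ₀ and η₀/η₁ alongside it. Bootstrap over replicates, and leave differences within uncertainty unresolved. A sample that has gelled may have no single rearrangement time.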